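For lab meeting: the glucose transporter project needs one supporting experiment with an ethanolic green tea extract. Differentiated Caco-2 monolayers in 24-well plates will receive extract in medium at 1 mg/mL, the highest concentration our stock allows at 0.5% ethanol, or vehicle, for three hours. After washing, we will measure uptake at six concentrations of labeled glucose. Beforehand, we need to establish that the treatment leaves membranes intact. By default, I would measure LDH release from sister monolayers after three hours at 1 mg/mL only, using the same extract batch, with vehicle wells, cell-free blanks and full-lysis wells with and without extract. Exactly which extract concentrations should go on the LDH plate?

The LDH plate has to show whether the treatment used for uptake damages membranes. Your six concentrations are of glucose, applied after washing, so the cells only ever see one extract dose. Lower doses would locate a toxicity threshold, but that is unnecessary if 1 mg/mL passes. Higher doses would require more ethanol and test a treatment you will never use.

The more serious concern is interference. If catechins make up a few tenths of the extract by mass, they will be present at around a millimolar, in vast excess over released LDH. That is enough to make enzyme inhibition or precipitation plausible, which could hide damage, while the extract's color and reducing activity could raise the background. Your controls address both effects: cell-free blanks containing extract reveal added signal, and full lysis with and without extract reveals lost signal. Moderate suppression can be handled by expressing release against the lysis wells containing extract. Near-total suppression would be obvious and would call for a different readout, since testing a weaker treatment would say nothing about integrity at 1 mg/mL.

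Ethanol at 0.5% is about 85 mM, which differentiated Caco-2 cells generally tolerate for three hours, and your vehicle wells account for it. Peroxide generated by catechins in medium could cause injury, but sister monolayers given the same batch for the same time will experience the same exposure. Death the following day would not affect uptake measured straight after washing, and damage to a substantial fraction of cells at three hours should stand out against the usual background release of a few percent.

Put just two extract concentrations on the plate, 0 and 1 mg/mL, both at 0.5% ethanol, with the blanks and lysis wells you have planned. The risk of missing relevant membrane damage by omitting a dilution series is negligible.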